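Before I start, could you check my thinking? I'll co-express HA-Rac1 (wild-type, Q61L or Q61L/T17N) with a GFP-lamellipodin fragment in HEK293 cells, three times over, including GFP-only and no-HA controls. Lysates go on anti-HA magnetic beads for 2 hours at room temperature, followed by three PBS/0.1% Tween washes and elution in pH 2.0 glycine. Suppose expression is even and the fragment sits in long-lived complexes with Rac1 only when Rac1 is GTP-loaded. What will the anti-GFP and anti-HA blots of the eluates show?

I'm thinking about what co-immunoprecipitation relies on: a complex that survives lysis, incubation and washing. Long-lived complexes suit it, but here the bait also has to keep its nucleotide state. Wild-type Rac1 is mostly GDP-bound in unstimulated cells, and two hours at room temperature gives intrinsic hydrolysis and lysate GAPs time to reduce the active fraction further. Effector binding may protect some, but I expect little recovery. Q61L barely hydrolyses GTP, so the key comparison survives. I'd keep magnesium in the lysis buffer to help retain the nucleotide.

Could the double mutant stay active because it carries Q61L? T17N disrupts magnesium coordination and GTP binding, and blocking hydrolysis can't rescue a protein that fails to load properly. I expect it to behave as inactive.

I also wonder whether another lysate protein could bridge Rac1 and the fragment. It could, but a stable, GTP-dependent bridge would give the same bands. That matters only for a claim of direct binding, which would need purified proteins.

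So I expect the anti-HA blot to show similar Rac1 bands at roughly 22–25 kDa for all three variants, including when paired with GFP alone, and no Rac1 band in the no-HA control. The acid should release both bait and partner. The anti-GFP blot should show a strong band at the fusion's size with Q61L, a faint or undetectable one with wild-type, and background with Q61L/T17N. The GFP-only and no-HA eluates should be essentially blank for GFP. That pattern would support activation-dependent association.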